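Why not simply turn everything up? Ask someone measuring the lipid sphingosine 1-phosphate in plasma. A moderate spin clears out the platelets that contaminate the measurement, but a long, hard one nudges the value upward again, possibly because compressed red cells give up some of theirs.

Or ask someone chemically tagging ketones in river organic matter for mass spectrometry. Tagging improves with reagent dose and then declines, for reasons still unknown. In both jobs, the best result lies partway along the dial.

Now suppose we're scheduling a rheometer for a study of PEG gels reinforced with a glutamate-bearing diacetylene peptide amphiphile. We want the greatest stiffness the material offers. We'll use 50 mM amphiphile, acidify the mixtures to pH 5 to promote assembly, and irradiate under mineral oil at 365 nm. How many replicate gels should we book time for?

Before counting gels, find the dial. Acid is our spin speed or reagent dose, and we've turned it up without a comparison. For this amphiphile, suppressing charge reduces polymerization, probably because the monomers assemble in a less reactive orientation. Expect only about half the modulus available at neutrality. More replicates would just give you a very precise underestimate.

So spend the first session at the spectrophotometer. Begin at pH 7 in water without added salt, where this molecule reacts best even though it pours freely. Irradiate 5 mM samples at pH 5, 7 and 9, and compare integrated absorbance from 400 to 700 nm. Adjust every gel component to the winning pH, and find the exposure at which modulus levels off. Then make a few pilot gels under those conditions, and use their scatter to set your replicate number.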